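# Choosing a dye for a BACE1 inhibitor probe

## The dye changes binding

On the BACE1 inhibitor C3, the attached dye changes binding even at a solvent-exposed position. Against recombinant enzyme, Alexa488 and Alexa568 improve potency about tenfold over unconjugated C3. Alexa647, tempting for its low autofluorescence background, weakens it about tenfold, leaving a gap of over 100-fold. Compare each conjugate with its parent in the same assay, because apparent affinity varies greatly between methods.

Alexa647-C3 stains live or saponin-permeabilized HEK293T cells overexpressing BACE1, but fails on cells already fixed with paraformaldehyde (PFA). Alexa488-C3 and Alexa568-C3 stain both live and fixed cells.

Alexa488-C3 also stains endogenous BACE1 in unfixed mouse brain sections. From bench experience, expect lower contrast there with Alexa568-C3 and no usable staining with Alexa647-C3.

## Rhodamines are not automatically safe

Both successful dyes are rhodamines and Alexa647 is a cyanine, but its extra charge or built-in spacer could explain the gap instead. Attaching a silicon rhodamine and its linker weakens another BACE1 inhibitor about 100-fold. Why fixation defeats Alexa647-C3 is unknown.

The ranking is not established for other inhibitors, longer linkers or PFA-fixed tissue.

## Workable staining conditions

HBS contains 150 mM NaCl, 3 mM KCl, 2 mM CaCl2, 2 mM MgCl2, 10 mM HEPES and 10 mM glucose, at pH 7.4.

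- **Live cells:** Apply 50 nM Alexa488-C3, 10 nM Alexa568-C3 or 100 nM Alexa647-C3 for 15 minutes at 4 °C. Wash twice with HBS.
- **Fixed cells:** Fix in 4% PFA for 15 minutes and wash three times with PBS. Start with 100 nM Alexa488-C3 for 15 minutes at room temperature. For two colors, include 300 nM Alexa568-C3, watching for extra dye accumulation.
- **Unfixed 14 µm cryosections:** Block with 5% BSA in PBS for 45 minutes at room temperature. Apply 250 nM Alexa488-C3 in HBS for one hour, then wash overnight in HBS with 5% BSA, both at 4 °C.

## Check a new probe live and fixed

Stain live and fixed target-expressing cells identically, with and without unlabeled inhibitor preincubation (2 µM for C3).

- If both show blockable signal, try endogenous material with a knockout control.
- If only live cells do, try another dye.
- If neither does, measure potency; if reduced, try another dye or linker.
- If signal survives competition, reduce probe and image unstained cells.

## Which C3 conjugate to make

Alexa647 remains usable for unfixed overexpressing cells. For fixed cells or unfixed brain sections, use Alexa488, with Alexa568 as a second color. If you cannot run the check, choose Alexa488-C3.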